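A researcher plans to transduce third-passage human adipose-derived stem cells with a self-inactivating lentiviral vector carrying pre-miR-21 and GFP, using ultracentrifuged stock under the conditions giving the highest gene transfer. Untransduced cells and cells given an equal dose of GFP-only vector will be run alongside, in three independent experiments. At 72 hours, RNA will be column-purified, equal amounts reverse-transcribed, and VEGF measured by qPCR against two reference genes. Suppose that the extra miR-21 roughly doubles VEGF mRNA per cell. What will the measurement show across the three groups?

I'll follow the VEGF message from the cell to the final ratio. The vector integrates, its hairpin is processed into miR-21, and, as supposed, each cell ends up with about twice as much VEGF mRNA. Any cells that escape transduction dilute that gain. If roughly 70–90% are transduced, which is plausible under optimised conditions, I get a 1.7- to 1.9-fold rise. Transduction would have to be poor to hide the effect, and GFP would reveal that.

Could the stock add VEGF signal of its own? Ultracentrifugation also concentrates producer-cell vesicles and debris, and a heavy dose could stress the cells into making more VEGF. Carried-over RNA should be negligible after medium changes and three days, especially in cells that already express VEGF well. Acute stress should also have largely subsided, and the vector expresses no viral genes to sustain it. Any residual induction would appear in the equally dosed GFP-only cells, so I could separate it from the miR-21 effect.

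Next I lyse the cells. Secreted VEGF protein leaves with the medium, but the mRNA stays in the lysate. A standard column lets much of the mature miR-21 run through, which would matter if I wanted to confirm its overexpression from that eluate. VEGF and reference transcripts, however, are long enough to bind, and their losses during purification and reverse transcription should be similar across groups.

Loading equal RNA and normalising then converts message per cell into message per reference transcript. To erase the rise, miR-21 would have to roughly double the references per cell too, and I see no reason to expect that.

I therefore expect the measurement to recover the effect. With untransduced cells set to 1, GFP-only cells should be near 1 and miR-21 cells near 2, or slightly below if transduction is incomplete.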